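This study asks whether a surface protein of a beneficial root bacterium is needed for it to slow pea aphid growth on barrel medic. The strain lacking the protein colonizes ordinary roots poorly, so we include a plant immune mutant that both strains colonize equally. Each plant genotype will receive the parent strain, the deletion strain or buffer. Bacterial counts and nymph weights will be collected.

The conventional analysis would compare growth within the mutant, but that background might slow aphids for a different reason. We will therefore also measure phloem ingestion by electrical penetration graph, and growth rate after transfer to uninoculated wild-type plants, against genotype-matched buffer controls handled identically. Lower ingestion plus recovery will count as deterrence, unreduced ingestion without recovery as presumed toxicity, and anything else as indeterminate. The protein will be judged unnecessary as a trigger only if the deletion strain recreates the mechanism that the parent produces in ordinary plants. Equal growth will not suffice.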